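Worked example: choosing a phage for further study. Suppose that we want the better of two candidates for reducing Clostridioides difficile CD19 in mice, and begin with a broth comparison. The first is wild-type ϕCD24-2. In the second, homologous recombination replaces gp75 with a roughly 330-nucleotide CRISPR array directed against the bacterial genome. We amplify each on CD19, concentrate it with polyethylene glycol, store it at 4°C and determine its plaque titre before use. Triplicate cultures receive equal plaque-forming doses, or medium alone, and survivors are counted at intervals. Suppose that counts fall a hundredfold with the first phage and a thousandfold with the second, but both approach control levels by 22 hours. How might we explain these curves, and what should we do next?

The curves have two features to explain, the depth of the fall and the recovery. Both phages can kill by lysis, while the array can also direct the host's own type I-B Cas machinery against its chromosome. Because ϕCD24-2 is temperate, some infected cells can become lysogens, which resist reinfection and repopulate the broth.

One concern is that the insertion changes the particle or its stability. About 330 nucleotides is under one percent of a genome of this kind, and it replaces existing sequence, so a packaging problem is unlikely. Differences in yield, polyethylene glycol recovery or survival at 4°C are corrected by titring before use. Host range hardly enters a comparison on one strain. Loss of gp75 could contribute, but would have to improve killing tenfold by itself, which is less plausible than the array doing its intended job.

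A subtler concern is that equal plaque counts need not mean equal numbers of lethal particles. If self-targeting killed some cells before they released progeny, the engineered phage would be undercounted and therefore overdosed. Even a modest error could affect the survivor count. However, the array must be expressed and processed before it acts, and a plaque can form despite a reduced burst. Ordinary yields and plaque sizes would argue against much bias, and comparing protected genome copies per plaque would check it.

The likeliest reading is that the array adds early killing, while lysogens account for most of the regrowth with both phages. The engineered phage is the better candidate, although neither gives lasting suppression. The next step is to purify 22-hour survivors and test them for prophage, immunity to reinfection and an intact array. Lysogens would support removing the repressor and integrase genes before comparison in mice, whereas resistant, prophage-free survivors would point towards receptor changes and the need for a second phage.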